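A porous insert between two cell cultures is meant to reveal whether they can pass lipid without touching. It can miss real transfer, possibly because its pores stop large carriers. Giving the recipients unfiltered medium from the donors removes that obstacle.

Consider also purifying protein complexes from bacteria. Wall-digesting enzyme applied to intact cells probably leaves sheltered wall fragments, which drag contaminants into the product. Digesting after the cells are broken helps. Both methods assume free passage where something may be in the way, which brings me to your plan.

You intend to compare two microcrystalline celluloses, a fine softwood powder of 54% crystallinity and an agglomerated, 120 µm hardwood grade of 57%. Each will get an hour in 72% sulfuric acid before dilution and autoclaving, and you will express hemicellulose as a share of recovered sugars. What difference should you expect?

Your samples may not admit the reagent equally, and the less open one will tend to yield too little. Like the enzyme, acid probably reaches tightly packed material slowly. Expect the agglomerates to risk losing glucose, inflating a hemicellulose share that you might credit to hardwood. Unlike the insert, this obstacle cannot be left out, since it is your sample.

An hour fails for some coarse grades despite nearly matching crystallinity. Please ball-mill and dry yours, then compare one and four hours of swelling at room temperature, using 50 µL of acid per 5 mg and the fine powder as a control. On limited evidence, the longer treatment recovers considerably more glucose without noticeably costing xylose or mannose. Total the sugars against dry mass, and report any deficit, which may still be 6–7%.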